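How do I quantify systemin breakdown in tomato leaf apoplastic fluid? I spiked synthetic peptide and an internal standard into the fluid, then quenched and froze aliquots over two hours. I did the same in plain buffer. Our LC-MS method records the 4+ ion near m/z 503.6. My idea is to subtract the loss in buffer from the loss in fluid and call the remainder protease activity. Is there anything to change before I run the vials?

Yes, widen the acquisition to include oxidized systemin. Its methionine can pick up oxygen with the chain left whole, and your subtraction would assign any extra oxidation in the leaf fluid to proteases. Plain buffer need not reproduce what happens in an enzyme preparation. Oxidized forms can make up almost half of a peptide after two hours, although only your own samples can show whether that happens here.

Start with full scans of the earliest and latest vials. At 4+, each oxygen adds about 4 to m/z, so inspect 507.6 and 511.6, and search for fragments too. Add all the full-length forms you detect to the method for the entire series. Allow for the sulfoxide coming off the column sooner.

For each vial, add the oxidized areas to the unmodified area and divide by the internal standard area. Divide that by the time-zero value to get the fraction uncut. This assumes similar responses, which an oxidized standard can verify. A shrinking total with growing fragments indicates proteolysis. Without fragments, look into adsorption or other modifications first.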